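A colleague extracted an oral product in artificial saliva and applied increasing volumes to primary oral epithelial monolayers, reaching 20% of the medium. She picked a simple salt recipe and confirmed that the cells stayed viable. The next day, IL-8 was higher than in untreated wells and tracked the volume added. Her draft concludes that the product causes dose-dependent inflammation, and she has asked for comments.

The conclusion is premature because saliva increased along with product. Protein-free saliva can itself produce this curve, potentially exceeding tenfold, without reducing viability. Since that size is uncertain, she should titrate blank saliva from 1 to 20% and divide by medium alone. She should select the highest level inside a preset tolerance based on control variability, hold it constant across doses, and report extract divided by matched blank. If every level fails, she can extract in medium or move to 3D tissue, which appears less reactive but needs its own blanks.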